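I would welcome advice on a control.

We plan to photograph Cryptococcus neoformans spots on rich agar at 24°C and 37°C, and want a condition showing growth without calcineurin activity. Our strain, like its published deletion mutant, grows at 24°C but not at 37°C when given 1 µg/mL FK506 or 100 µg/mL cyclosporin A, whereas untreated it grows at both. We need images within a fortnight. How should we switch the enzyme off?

General drug toxicity is most people's concern, but growth at 24°C answers that.

Inhibitors do bring in a preliminary step whose failure can colour every result. Similarly, cargoes released from one type of tether may all seem to travel slowly through a starved cell when only their release is slow. With calcineurin, both drugs can understate a tolerant strain's dependence, probably because too little inhibitory complex forms.

For that to deceive you, there must be leftover growth to misread. Your strain stops at 37°C, just as its deletion mutant does, so the drugs are an adequate substitute here.

Use them at your stated doses. Spot fivefold dilutions on each drug and on vehicle, incubate matching plates at both temperatures, and photograph them after 48 hours.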